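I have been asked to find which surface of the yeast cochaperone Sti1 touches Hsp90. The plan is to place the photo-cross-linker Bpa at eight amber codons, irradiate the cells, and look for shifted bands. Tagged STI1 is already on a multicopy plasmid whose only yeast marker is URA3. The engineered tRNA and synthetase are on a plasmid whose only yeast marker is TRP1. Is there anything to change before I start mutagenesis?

I should make the mutants directly in the plasmid I have. Backbone repair would come first with pESC-LEU, where a leucine tRNA gene starting 463 nucleotides before the LEU2 start codon is reported to greatly reduce Bpa incorporation. There I would delete the HpaI–SfoI segment, and I would inspect any other LEU2 vector for the same gene. But that gene comes along with the LEU2 fragment, and my markers are URA3 and TRP1, so I have nothing to remove. I will order the primers and run the usual expression controls with and without Bpa.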